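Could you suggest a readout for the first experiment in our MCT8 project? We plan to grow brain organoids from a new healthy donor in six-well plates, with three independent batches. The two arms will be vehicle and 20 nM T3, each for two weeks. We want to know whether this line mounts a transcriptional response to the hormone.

Hormone-responsive genes in a transporter project make me pause, because a downstream signal can be a poor witness to an upstream block. In brain organoids, chronic silychristin with T3 can raise those genes above T3 alone, so waiting for a decrease can make you miss MCT8 inhibition.

Although that rise is unexplained, the misreading needs a blockade to be judged, and neither of your arms contains an inhibitor. You are adding hormone and asking about transcription itself.

Use standard qPCR for HR, KLF9 and DIO3. Harvest both arms together, normalise to stable reference genes, and compare T3 with vehicle within each batch. Reproducible induction means that the line responds.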